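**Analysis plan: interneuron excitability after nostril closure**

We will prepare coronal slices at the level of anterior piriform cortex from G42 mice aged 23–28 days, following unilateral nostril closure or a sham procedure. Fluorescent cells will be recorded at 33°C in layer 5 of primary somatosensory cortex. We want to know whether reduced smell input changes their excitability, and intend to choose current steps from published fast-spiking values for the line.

**Basis for the settings.** Borrowed values can mislead when a reporter is used outside the region where it was characterized. In young G42 mice, labeled cells in anterior piriform cortex and the endopiriform area have high resistance, broad spikes and adapting trains. Our slices include piriform cortex, but every recorded cell will lie in somatosensory neocortex, where G42 marks fast-spiking PV cells. The published values are therefore the appropriate starting point.

1. **Location.** We will photograph each pipette position at low magnification to document area and layer.

2. **Stimulation.** Each cell will receive small hyperpolarizing steps, followed by depolarizing steps across the usual range for neocortical fast-spiking cells. Step duration, solutions and starting potential will be the same in both groups.

3. **Recording quality.** Limits for access resistance and baseline drift will be fixed in advance. Bridge balance and pipette capacitance compensation will be set for every cell, and sampling will be fast enough to resolve narrow spikes.

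4. **Measurements.** The primary outcome will be firing rate as a function of injected current. Secondary outcomes will be input resistance, calculated as steady voltage change divided by current, the smallest current that evokes a spike, spike width at half amplitude, and maximum rate.

5. **Blinding.** Exclusions and measurements will be completed before the analyst learns which animals had a nostril closed.

6. **Statistics.** A mixed model will include treatment, current and their interaction, with cells nested within mice. We will report effect sizes with confidence intervals. Sham animals will supply the baseline for the treatment effect.

7. **Reporting.** Results will be described as applying to G42-labeled fast-spiking cells in somatosensory layer 5, with numbers of cells and animals given for each group.

We will proceed directly to data collection with the standard fast-spiking protocol.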